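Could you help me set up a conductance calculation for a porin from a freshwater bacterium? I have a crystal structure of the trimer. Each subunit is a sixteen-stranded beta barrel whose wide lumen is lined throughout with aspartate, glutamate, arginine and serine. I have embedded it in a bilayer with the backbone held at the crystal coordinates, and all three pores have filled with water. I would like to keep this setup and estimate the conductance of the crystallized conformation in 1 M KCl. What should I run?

You can keep your setup. Holding the backbone becomes misleading when a wide, hydrophobic cavity would otherwise dry out as its helices draw together and turn greasy side chains inward. Such a pore has to be released before its current is judged. Yours is a hydrogen-bonded barrel with a charged and polar lining. Those residues hold water strongly, so your restraints are not preventing a drying transition. I would run the ordinary calculation.

1. Check the protonation states in the lumen against your experimental pH, since they affect both current and selectivity. Add 1 M KCl and neutralize the system.
2. Minimize, then equilibrate for about 50 ns with backbone restraints of 1000 kJ/mol/nm². Leave the side chains free, and confirm that the membrane area and the number of ions in each pore have settled.
3. Fix the box dimensions and apply a field E = V/Lz along the membrane normal, where Lz is the full box height. For 150 mV across a 10 nm box, use 0.015 V/nm.
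4. Keep the restraints on and start five independent runs of about 200 ns at each polarity. Discard the initial stretch while the current settles, and extend the runs if the uncertainty is too large for your purpose.
5. Count net complete crossings for potassium and chloride, taking the field direction as positive for both. The current is I = (NK − NCl)e/t, where e is the elementary charge and t is the analyzed time.
6. Calculate G = I/V for each polarity, with a standard error across runs. Divide by three for the conductance of one barrel.

Report the result as the conductance of the crystal conformation, and state the force constant. If you compare it with recordings, check how well your force field reproduces the conductivity of bulk KCl, because an error there carries into a wide pore.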